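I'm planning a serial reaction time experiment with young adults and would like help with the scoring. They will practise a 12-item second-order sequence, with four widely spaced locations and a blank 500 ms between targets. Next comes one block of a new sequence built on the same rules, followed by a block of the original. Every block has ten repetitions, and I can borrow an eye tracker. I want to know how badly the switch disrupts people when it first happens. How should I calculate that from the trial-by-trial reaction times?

Calculate the usual score, transfer reaction time (RT) minus the mean of the two neighbouring blocks, but look inside the blocks too. In designs like yours, anticipatory gaze can begin moving towards the new sequence within about two or three repetitions, and begin moving back just as soon. If RT also recovers, the transfer average understates the initial cost, and a return block that is still recovering raises your baseline. How large any RT bias is hasn't been established, so check yours as follows.

1. Plot median correct RT for each repetition of the last training, transfer and return blocks.
2. For each block, calculate RT in the first two repetitions minus RT in the last two. Subtract the training block's difference from the transfer and return differences to allow for drift.
3. If early trials are meaningfully slower, try separate scores, which are a first option and have not been validated. Initial cost is RT in the first two transfer repetitions minus RT in the first two of the last training block. The corrected transfer difference measures adaptation, and the corrected return difference measures recovery.
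4. Wherever the return block serves as a baseline, leave out its repetitions until RT levels off.
5. Check split-half reliability before making initial cost your primary measure. Two repetitions give only 24 trials, so the score is noisy, and it may include surprise and some adaptation.
6. Borrow the tracker if you need to know which sequence people are predicting, because RT cannot tell you. Where the sequences predict different locations, compare each prediction with the last region fixated during the blank. Do this by repetition, and remember that it misses covert anticipation.

If the curves are well estimated and flat, use the more precise whole-block score. If they are too noisy to judge, keep it and note that it may understate the initial cost. If early trials are clearly slower, report both scores and say whether your conclusion changes.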